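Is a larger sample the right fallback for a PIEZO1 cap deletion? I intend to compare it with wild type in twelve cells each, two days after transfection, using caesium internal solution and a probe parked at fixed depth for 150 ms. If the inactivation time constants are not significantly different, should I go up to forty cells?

Best answer: Your readout is a decline measured while a compliant object is held still. Such objects relax, withdrawing part of the stimulus in every trial. Replication averages away noise but leaves that shared distortion intact.

Here the relaxing cell probably lets PIEZO1 deactivate, pulling mutant decay towards wild type. Forty cells could make a large defect look convincingly trivial.

Even severely impaired inactivation can escape a poking assay. Reports from different labs are mixed, so spend the effort finding out whether yours does. Put both constructs through cell-attached pressure clamp at −60 mV in high-potassium bath, preferably before any poking. Compare peak over end current for 500 ms steps at three near-saturating pressures. Also test whether 500 ms at −20 mmHg reduces an immediately following −60 mmHg response equally in both. Call the deletion normal only if it matches on decay and on this availability test.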